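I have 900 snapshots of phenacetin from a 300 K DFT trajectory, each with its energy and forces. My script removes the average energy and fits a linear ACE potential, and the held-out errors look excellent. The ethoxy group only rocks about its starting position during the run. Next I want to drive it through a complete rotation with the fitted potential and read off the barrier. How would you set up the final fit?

Change the energy reference first. ACE interactions vanish for separated atoms, so removing the average makes free atoms as stable as phenacetin. That can turn your unsampled barrier into a drop, even with every bond intact.

Calculate each element's isolated-atom energy E0 in its ground spin state, with your trajectory's DFT settings. Fix the one-body terms to these values, and fit forces alongside E_total − ΣE0, summing over all atoms, without centering or an intercept. Accept slightly worse held-out errors. The supporting evidence is limited, so verify several rotated geometries with DFT.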